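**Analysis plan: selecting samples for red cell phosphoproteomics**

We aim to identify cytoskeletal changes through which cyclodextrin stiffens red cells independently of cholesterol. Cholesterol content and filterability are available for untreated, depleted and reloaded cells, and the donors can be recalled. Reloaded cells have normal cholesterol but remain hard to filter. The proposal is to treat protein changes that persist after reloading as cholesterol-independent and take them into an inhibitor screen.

Before classifying any protein, we will image live cells to establish whether reloading restores the cholesterol-enriched domains at the rim. These can stay absent at normal cholesterol content, so the screen could end up pursuing effects of cholesterol organization under the wrong label.

Fresh aliquots of each condition will receive 0.55 µM mCherry-D4, a cholesterol probe, for 25 minutes at 20 °C, followed by washing and confocal imaging with standardized spreading. BODIPY-sphingomyelin will identify central domains in parallel. We will count rim and central domains per cell face and calculate the rim's share of the total.

Reloading will qualify as complete only if content, counts and rim share match the donor's untreated cells, within margins predefined from untreated replicates. Only then will persistent protein changes become candidates for cholesterol independence. Otherwise, we will report them as "persisting after content recovery, with rim domains unrestored" and try other reloading regimens before screening.

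Evidence linking these domains to deformability is sparse and correlative, so their absence will leave the mechanism open.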